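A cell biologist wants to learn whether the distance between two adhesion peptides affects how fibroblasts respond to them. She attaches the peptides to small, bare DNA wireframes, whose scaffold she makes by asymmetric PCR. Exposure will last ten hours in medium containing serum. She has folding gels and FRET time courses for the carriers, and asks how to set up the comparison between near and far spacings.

A spacing comparison is meaningful only while the carrier holds its shape. Unprotected wireframes may be mostly broken by ten hours, so stabilize them before comparing responses.

Prepare the scaffold with one fifth of each nucleotide supplied in its α-thio form, keeping each total at 200 µM (40 µM modified and 160 µM normal). The resulting phosphorothioate linkages resist nucleases. A share of 15–20% can raise survival from around a quarter to around half.

Loading in as much as the polymerase accepts would undermine the experiment. Folding is impaired at 35% and poor at 50%, although scaffold is still produced, and additional staples should not be expected to repair it. Misfolded carriers present peptides at unknown distances and are digested easily.

Fold both designs from the same scaffold batch and image them beside unmodified controls. Reduce the share if loose scaffold becomes more common. These expectations rest on one geometry, and peptide-bearing staples may change them, so measure survival of both finished carriers in the actual medium before attributing any difference to spacing.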